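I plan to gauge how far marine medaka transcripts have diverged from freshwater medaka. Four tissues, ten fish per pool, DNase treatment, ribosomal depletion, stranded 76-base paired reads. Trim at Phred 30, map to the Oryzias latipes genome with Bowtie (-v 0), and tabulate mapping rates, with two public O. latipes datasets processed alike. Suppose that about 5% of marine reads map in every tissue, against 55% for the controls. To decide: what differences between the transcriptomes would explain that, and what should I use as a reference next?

Let's start with what counts as mapped. Bowtie with -v 0 permits no mismatches, so one substitution discards a read. The controls share the reference species and largely escape that penalty. Their 55% also reflects losses such as splice junctions, which Bowtie cannot span.

How much divergence would we need? Relative mapping is 5/55, or about 0.09. If each base differs with probability d, a 76-base read survives with probability (1 − d)^76. That gives roughly 3% divergence, or 1.6% if both mates must match. These are rough figures, since trimming shortens reads and conserved regions supply most survivors, but ordinary differences between related species can explain the entire gap.

Could we instead be seeing different transcripts or contamination? These would have to account for about 90% of otherwise mappable reads in all four tissues, which is far less plausible than scattered substitutions.

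So we would most likely have largely the same genes, differing at a few percent of bases, with no evidence of radically different transcriptomes. We should remap with a mismatch-tolerant, splice-aware aligner such as STAR, expecting a large recovery. For the working reference, we should use the marine species' own genome (O. melastigma, if that is your fish) or a de novo assembly of these reads, then measure divergence directly between aligned orthologues.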